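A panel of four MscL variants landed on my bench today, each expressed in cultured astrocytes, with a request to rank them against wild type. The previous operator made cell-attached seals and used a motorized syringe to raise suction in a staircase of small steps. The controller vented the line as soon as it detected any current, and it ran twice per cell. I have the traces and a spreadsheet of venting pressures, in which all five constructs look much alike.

What actually tripped the controller? On a fresh patch it was probably a burst of small events, a partial response. Its threshold may say more about cytoskeletal support than about the channel. Variant differences tend to emerge after repeated loading, once the current becomes large and smoother and ends abruptly on venting. For a sensitive variant, this full response may need only about half the suction. Two interrupted staircases may never have got there, so I cannot call this a tie.

First I must disable the automatic stop. Using 6–10 MΩ pipettes matched across the panel, I will climb through the flickers to about 150 mmHg, vent, wait for recovery and climb again until several full responses appear. A pilot will fix the step timing, rest period and maximum number of runs, starting from about ten.

Next, a labmate who can see neither identity nor pressure will sort the waveforms, discarding those that stay off baseline. Threshold is the gauge reading where current first appears or clearly changes slope. Each patch gets separate partial and full averages, and only the full averages enter the ranking, with cells as replicates. If a patch never converts, that entry stays blank. Beside the ranking I will list partial thresholds, runs needed to convert and the proportion that never did.

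Could repetition simply damage the membrane? Identically treated reporter-only astrocytes should give no similar current. I also want full thresholds to level off when plotted by run, and excised patches to open near that level. Support for the approach is limited, and I am extending it from neurons, so I need to see this myself.

If anyone wants tensions, I will calculate τ = γ + rP/2 from tip radius r, suction P (133 Pa per mmHg) and glass adhesion γ (1.6–3.7 mN/m).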